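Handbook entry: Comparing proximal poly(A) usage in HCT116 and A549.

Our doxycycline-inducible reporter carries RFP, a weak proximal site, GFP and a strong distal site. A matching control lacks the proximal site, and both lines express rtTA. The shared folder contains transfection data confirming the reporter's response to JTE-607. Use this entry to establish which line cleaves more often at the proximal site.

1. Integrate each construct with piggyBac. Transient delivery can hide endogenous differences that integration recovers, and responding to JTE-607 does not exclude this.
2. Keep three independent polyclonal pools each to average over insertion sites.
3. Select for roughly two weeks so that free plasmid disappears.
4. Induce for 48 hours, gate on RFP, and calculate median log2(RFP/GFP). Subtract the same line's control to correct for translation. The higher line favours proximal cleavage.
5. Confirm the direction by endogenous 3′-end sequencing, because few lines have been tested this way.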